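An enzyme assay I have been reading about is supposed to detect a sugar polymer that diatoms secrete. In medium that has only been concentrated and desalted, it can find nothing although the polymer is there. Other sulfated polymers possibly inhibit the enzymes, and further purification restores detection.

My other reading concerns vaccine potency. A preservative rides along to the antibody plate and lowers the signal, perhaps by damaging the reagents, so each sample needs a reference containing the same preservative. What links the two is that the measuring reaction receives more than the thing being measured.

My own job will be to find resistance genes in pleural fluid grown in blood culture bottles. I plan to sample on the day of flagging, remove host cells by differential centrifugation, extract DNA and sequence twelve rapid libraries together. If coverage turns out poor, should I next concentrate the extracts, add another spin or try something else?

Both of my fallback ideas assume that only the amount of target matters, whereas impurities can disable a detector however much target it gets. My pores would be the inhibited enzymes, and concentrating might deliver more inhibitor. With blood cultures, even a host-removal spin can lead to failed runs, probably through contaminant carryover. I can only suspect this for pleural fluid, but I would risk missing genes while blaming human DNA.

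Neither remedy from my reading transfers neatly. A matched reference cannot recover unread sequence, and beads do not reliably rescue depleted extracts.

So I will drop the spin. Flagged blood cultures are already about two-thirds microbial, making depletion worth only some 1.6-fold. I will extract 1–1.5 mL of untreated broth with the BiOstic inhibitor-removal kit, clean with 1.8× AMPure XP beads below an A260/230 of 2.2, and exclude whatever stays impure. In a pilot I will track pore survival and measure pleural cultures' human fraction as I remove those reads computationally.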